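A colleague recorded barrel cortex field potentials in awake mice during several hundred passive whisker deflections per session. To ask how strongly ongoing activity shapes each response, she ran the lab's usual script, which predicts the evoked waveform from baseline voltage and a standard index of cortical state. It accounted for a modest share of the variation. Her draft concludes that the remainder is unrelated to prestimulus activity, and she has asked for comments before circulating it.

The conclusion is premature, because the standard index divides 1–5 Hz power by 1–50 Hz power. That numerator was inherited from anesthetized preparations. Quiet and active waking differ up to roughly 20 Hz, so her score may omit about a third of what voltage and synchronization can predict. She should redo each recording with the band as a fitted parameter.

1. Withhold 30% of trials before fitting anything.
2. Use one channel near layer 4. Subtract onset voltage from the first 25 ms of each response and summarize the waveforms with two principal components.
3. Measure baseline level as the average from −10 to 0 ms minus the average from −1000 to −200 ms. Make sure no filter carries the response back into these windows, which would inflate the score.
4. Take the spectrum of the two seconds before the stimulus and form R(a,b) = power(a–b Hz)/power(1–50 Hz). Use several lower edges from 1 Hz upward and upper edges from 5 Hz through at least 40 Hz. This range matters most. The best upper edge is often in the twenties or beyond, so a search ending near 10 Hz will usually miss it.
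5. For every band, train a support vector machine on level and ratio to classify each component weight into quintiles. Use the assigned quintile's mean as the prediction.
6. Pick the band by five-fold cross-validation using training trials alone.
7. On the withheld trials, score that band and 1–5 Hz as 1 − (summed squared prediction error/summed squared deviation from the mean response). Require an improvement above two resampling standard errors, and confirm that shuffling trials abolishes prediction.

A more elaborate model cannot substitute for this search, since it cannot restore what the ratio has discarded. More channels are also unlikely to help. The revised draft should give the band beside every score and avoid treating the unexplained remainder as inherently unpredictable.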